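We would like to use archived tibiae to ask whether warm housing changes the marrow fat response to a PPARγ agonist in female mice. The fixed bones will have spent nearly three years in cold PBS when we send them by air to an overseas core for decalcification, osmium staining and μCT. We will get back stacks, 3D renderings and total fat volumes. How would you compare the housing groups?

Years in PBS followed by a flight is what catches my eye. On limited evidence, that combination is associated with rupture of the proximal cortex, though neither part is an established cause. Scanning locally and sooner is worth trying, but you would need the same inspection anyway.

Ruptured tibiae give low proximal and total values, and even a strong drug response can go missing in them. Pooling could easily bury a subtler housing effect. Their distal fat is not detectably lower, so don't approve bones from well-filled distal renderings.

Before segmentation, have a blinded colleague adjust the display for the faint cortex and classify each bone from its proximal cross-sections. Only a broken wall counts. Tally ruptures by group, batch, storage time and shipment. Request volumes on either side of the tibia-fibula junction, and compare ruptured with matched intact bones in each, keeping distal values if they agree.

If a whole group is ruptured, treat a proximal or total null as inconclusive. Otherwise, report both analyses with regional sample sizes, and judge housing's proximal and total effects from intact bones.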